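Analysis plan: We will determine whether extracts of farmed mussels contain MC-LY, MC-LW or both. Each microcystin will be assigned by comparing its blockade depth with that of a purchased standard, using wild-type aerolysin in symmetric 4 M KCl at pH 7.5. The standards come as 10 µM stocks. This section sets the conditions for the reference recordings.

We will load each standard at no more than 25 nM and record at 160 mV, since 100 mV gives long, sparse events. Loading more for faster counts backfires: even 50 nM produces two-level blockades that obscure identity and often fail to clear.

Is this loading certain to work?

It works for these standards. Behaviour in mussel extract is not established, so we will compare extracts before and after dilution at fixed salt and voltage.

We will inspect traces before any addition and adopt the lower concentration whenever it reduces the fraction of stepped or uncleared events.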